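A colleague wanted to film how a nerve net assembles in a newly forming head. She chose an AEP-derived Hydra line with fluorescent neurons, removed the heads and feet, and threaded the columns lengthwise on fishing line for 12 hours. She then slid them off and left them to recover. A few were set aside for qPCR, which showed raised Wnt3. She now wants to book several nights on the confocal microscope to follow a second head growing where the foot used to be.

The booking should wait, because these animals may give her nothing to film. Impalement raises Wnt expression in AEP, Basel and 105 alike, but only Basel and 105 go on to make ectopic heads. Her qPCR confirms a wound response and no more.

Her procedure also lacks a cut. The regenerating oral end suppresses head formation at the aboral wound, probably by recovering its inhibitory ability first. Even Basel would yield few or no extra heads when handled this way.

She should first run the reporter's parental stock beside Basel. After removing head and foot, she should thread immediately, wait 12 hours, withdraw the line and cut off the oral half. Ectopic tentacles are counted four days after injury. Basel impaled crosswise without head or foot provides the positive control, and impaled intact animals provide the negative one.

Evidence for AEP's failure is limited to transverse wounds, so this pilot is a real test. If only Basel responds, she should study the nerve net by staining Basel animals fixed at successive times.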